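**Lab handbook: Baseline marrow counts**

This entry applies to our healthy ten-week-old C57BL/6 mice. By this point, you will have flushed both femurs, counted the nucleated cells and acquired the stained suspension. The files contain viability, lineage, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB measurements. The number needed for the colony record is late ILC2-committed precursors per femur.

1. Start with live Lin⁻ CD127⁺ CD135⁻ singlets to enrich for innate lymphoid cells and their progenitors.
2. Leave α4β7 ungated. It drops as IL17RB rises, so the customary positive gate misses most late precursors.
3. Retain ST2⁻ IL18Rα⁺ events. This removes ILC2s while preserving precursors, because IL18Rα outlasts commitment and fades only after ST2 appears.
4. Count PD-1⁻ IL17RB⁺ events, since earlier stages still carry PD-1.
5. Multiply their fraction of live singlets by viable cells per femur to obtain the absolute count.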